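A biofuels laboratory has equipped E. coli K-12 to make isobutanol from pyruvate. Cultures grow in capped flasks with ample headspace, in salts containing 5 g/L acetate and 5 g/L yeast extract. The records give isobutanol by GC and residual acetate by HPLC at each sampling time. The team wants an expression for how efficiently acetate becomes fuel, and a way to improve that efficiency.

Let A be acetate consumed, Y its yield, and B the product supplied by other ingredients. If the contributions add, the titer is P = YA + B. Thus P/A overstates Y by B/A. A matching flask without acetate estimates B, giving Y = (P − B)/A.

With abundant extract, B can approach P. The difference then approaches zero while retaining both measurements' errors. Arithmetic cannot enlarge it, so the culture needs growth support that brings less carbon.

This leads to buffered mineral medium containing trace metals, vitamins, 5 g/L acetate and a single 0.88 g/L addition of aspartate. Start washed cells at OD600 0.5 and 30°C. Also try a host deleted for ldhA and adhE, even under aeration, checking that isobutanol formation does not rely on AdhE.

These starting conditions come from acetoin and butanediol production in E. coli W, so their transfer to isobutanol is unproven. Vary aspartate from zero upward, with and without acetate, and retain the least that maintains P − B. Doubling that amount should increase B and leave the difference steady.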